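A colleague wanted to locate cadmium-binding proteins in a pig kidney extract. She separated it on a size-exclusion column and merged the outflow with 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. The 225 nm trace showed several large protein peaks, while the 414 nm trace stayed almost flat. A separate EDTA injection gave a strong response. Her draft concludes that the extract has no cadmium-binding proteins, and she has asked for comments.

That conclusion could dismiss real binders. Proteins can bind metal-free TPPS and shift its 414 nm band toward the cadmium complex at 432 nm, only 18 nm away. A fraction may thus remove cadmium yet leave the trace flat. The EDTA injection cannot expose this because it contained no protein, and loading more extract would probably increase the masking.

She should mark the run inconclusive and repeat it with 0.1% SDS in the post-column reagent, added after the 432 nm band forms. SDS suppresses the dye–protein interaction. The separation itself should remain detergent-free.

First, she should scan cadmium-free dye with and without her most concentrated protein fraction, each with and without SDS, to see that the detergent holds the peak at 414 nm. Merging the streams dilutes SDS and may alter pH, so she should also confirm at her flow ratio that the complex is stable and that EDTA produces a 414 nm peak with protein present.

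Experience with this recipe is limited, and SDS may disrupt some binders. Hits and important negatives need calorimetry on material collected without reagent.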